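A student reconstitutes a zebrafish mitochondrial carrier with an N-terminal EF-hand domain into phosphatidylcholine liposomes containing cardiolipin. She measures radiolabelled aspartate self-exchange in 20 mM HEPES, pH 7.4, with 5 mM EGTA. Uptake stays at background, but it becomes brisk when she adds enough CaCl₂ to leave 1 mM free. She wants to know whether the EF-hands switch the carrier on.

**1. Does her result demonstrate regulation?**

No. Divalent cations supply counter-charges for anionic headgroups. Removing them from a low-salt buffer can abolish uptake, apparently by destabilising the vesicles. Calcium then restores transport even by an unregulated carrier. The destabilisation is inferred, and a leakage assay would test it.

**2. How should she repeat the comparison?**

She should keep about 1.5 mM free Mg²⁺ in both conditions, with magnesium also present during reconstitution, gel filtration and washing. With 5 mM EGTA, the calcium-free buffer needs roughly 3 mM MgCl₂, depending on pH, temperature and ionic strength. The calcium buffer needs about 6 mM CaCl₂ but only about 1.5 mM MgCl₂, because calcium now occupies the chelator. She must readjust its pH.

**3. What would justify her claim?**

The wild type must still respond with magnesium present, judged by initial rate per mole of incorporated protein. Neither the transport domain alone nor a folded mutant with alanines replacing the calcium-coordinating residues should respond. If calcium stimulates the transport domain similarly, the EF-hands are not responsible.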